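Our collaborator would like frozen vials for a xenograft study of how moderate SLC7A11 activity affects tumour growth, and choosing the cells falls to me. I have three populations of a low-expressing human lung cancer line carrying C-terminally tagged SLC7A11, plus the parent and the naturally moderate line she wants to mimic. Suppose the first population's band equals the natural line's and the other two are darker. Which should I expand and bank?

I mustn't drop the darker two yet. In culture, a low-expressing human cancer line can need more tagged SLC7A11 than a naturally moderate line to reach comparable cystine uptake, even though bands broadly track uptake in unmodified lines. Banking by appearance could commit her whole study to cells with too little activity.

Why would that be? Perhaps the added protein competes with other transporters for SLC3A2, which it needs to get to the surface. It could also be the tag, or a difference between the hosts. I can choose without resolving this, since measuring uptake serves under any of those explanations.

I'll assay [14C]cystine uptake in all five cultures together, unstressed and with erastin controls for specificity. Then I'll normalise to lysate protein and express everything relative to the parent. The natural line's value is the target.

The population that meets it goes into the freezer, darker band or not, with its fold uptake in culture written on the vials and the shipping sheet.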